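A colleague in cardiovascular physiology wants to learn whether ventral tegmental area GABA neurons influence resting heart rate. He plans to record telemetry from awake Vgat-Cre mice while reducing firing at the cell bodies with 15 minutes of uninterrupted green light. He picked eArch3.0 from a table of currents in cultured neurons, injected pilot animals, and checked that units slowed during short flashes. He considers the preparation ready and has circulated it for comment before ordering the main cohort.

The most valuable change is to switch to eNpHR3.0. In these neurons it can sustain inhibition for about 30 minutes, whereas the effect of eArch3.0 can dwindle within one. The reason is unsettled, but currents in culture and short flashes do not reveal how an intact circuit responds to prolonged ion pumping. With the present design, an unchanged heart rate might simply mean that firing had recovered.

This preference rests on little evidence, and other labs' experience is mixed, so he should test it as follows.

1. Inject about 0.5 µL of Cre-dependent AAV5-eNpHR3.0 into each side of the ventral tegmental area, and allow four weeks or more.

2. Deliver continuous 532 or 561 nm light at roughly 10 mW through 200 µm, 0.22 NA fibers. Give fluorophore-only mice identical exposure. If he lowers power to limit heating, he must confirm that inhibition still lasts.

3. In optrode pilots, apply one-second pulses with ten-second gaps. Retain units whose drop in firing beats 95% of the differences from shuffled light-on and light-off bins. This only identifies responsive cells.

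4. Record those units through all 15 minutes of light. Express remaining activity as 100 × light-on rate / light-off rate, with both measured in quiet wakefulness. Use bins of a few seconds for the first minute, then one-minute bins, because averaging the session can conceal recovery.

5. Run Bonferroni-corrected one-sample tests against 100% for the bins, and confirm that the end is about as suppressed as the beginning. A rise toward 100% signals escape.

6. If he will analyze cardiac recovery, keep recording spikes after the laser stops, since chloride loading and rebound are possible.

Heart rate cannot substitute for these recordings, because its dependence on the neurons is the very thing in question. If the pilot passes, he can claim sustained suppression, although that does not demonstrate complete silencing.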